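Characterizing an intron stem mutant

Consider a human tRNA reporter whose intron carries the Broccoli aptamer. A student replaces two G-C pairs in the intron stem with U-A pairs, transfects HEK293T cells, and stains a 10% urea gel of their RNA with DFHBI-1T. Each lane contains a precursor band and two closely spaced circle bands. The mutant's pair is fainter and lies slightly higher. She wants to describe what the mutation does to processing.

Reading band height as length would suggest a displaced cut, and the paired bands would suggest two splice sites. Neither inference is safe, because a circle can retain structure in urea. Substitutions can slow it at constant length, and circles sharing one junction can separate into two bands. Conformation and base modification are the leading explanations, but the evidence is narrow and establishes neither.

Cut position must therefore come from sequence. Write out the circle each construct would give with normal cuts. Reverse transcribe the RNA, amplify with divergent primers, and sequence several clones per construct so that minor products are less easily missed. Align each junction to its precursor, looking for exon bases gained or intron bases lost. If the junctions agree, report that no splice-site change was detected. Without these reads, report only slower migration of unknown cause.

Faintness is a separate matter. Calculate circle / (circle + precursor) in each lane across biological replicates, check both bands against a loading control, and confirm that the mutation has not dimmed the aptamer.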